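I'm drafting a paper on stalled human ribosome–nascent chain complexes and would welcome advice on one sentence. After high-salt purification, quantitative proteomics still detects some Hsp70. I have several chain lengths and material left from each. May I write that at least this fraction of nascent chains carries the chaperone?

Find out what Hsp70 is touching before you write that. Crosslink your complexes and search the spectra against the chain, co-purifying factors and every ribosomal protein. High salt can dislodge the 40S and apparently open new chaperone sites, so your fraction could be an overestimate.

Also compare small-subunit with large-subunit abundance, and Hsp70 occupancy between lengths. If the 40S is depleted, occupancy is unchanging and Hsp70 contacts only the subunit interface, write "probable ribosome-associated background", provided the chain crosslinks to something else. That would leave binding in cells unresolved.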